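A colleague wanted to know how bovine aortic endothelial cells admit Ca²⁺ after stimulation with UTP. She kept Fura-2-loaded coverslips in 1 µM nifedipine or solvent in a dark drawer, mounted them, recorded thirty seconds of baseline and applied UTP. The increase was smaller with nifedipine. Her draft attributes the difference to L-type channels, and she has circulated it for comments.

The conclusion is premature because her baseline was taken after dosing. In certain non-excitable cells nifedipine itself increases Ca²⁺, leaving less apparent response for the agonist. Whether hers behave this way needs testing.

She should first depolarise with 50 mM KCl, lowering NaCl equally. No entry in UTP-responsive cells would make her explanation improbable. If entry occurs, she should image continuously from two minutes before nifedipine until ten minutes after, without UTP. A rise beyond solvent controls, however fleeting, means switching to a chemically distinct blocker and checking that alone too.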